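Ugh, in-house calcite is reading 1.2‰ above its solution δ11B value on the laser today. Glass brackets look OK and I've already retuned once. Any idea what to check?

My best bet is a matrix offset between glass and calcite under today's plasma conditions. Glass brackets can't reveal that, and retuning for maximum signal can make it worse.

First run a second known carbonate alongside a fresh area of your calcite. If both are high, work through the first four checks below. If only yours is, start with the last.

- Check that calcite and glass have the same spot size, and rerun at equal diameters if not. On a Neoma MS/MS with a nanosecond laser, a wider spot on the carbonate can make it read heavy. Older instruments tend to go light, so confirm the direction on yours.
- Compare gas flows, torch position, spot size and fluence with the last good session. Restore those, then lower the sample gas in small steps, measuring both materials, since a hotter plasma usually reduces the offset.
- Check whether you're applying an old calcium interference correction. Scattered ions around mass 10 make carbonates read light, so overcorrecting makes them heavy, especially at low B/Ca. Refit it using today's standards.
- Look at the gas blanks, particularly if the calcite signal is much weaker than the glass. If they're high or still decaying, lengthen the washout and reselect the baselines.
- Inspect the calcite for contamination, old crater debris or a different growth zone. Clean or repolish it, pre-ablate, and try five scattered spots.

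If the offset persists but is stable, normalise to a carbonate with similar B/Ca to your samples and verify with an independent one. If it wanders, clean the cones before running unknowns.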